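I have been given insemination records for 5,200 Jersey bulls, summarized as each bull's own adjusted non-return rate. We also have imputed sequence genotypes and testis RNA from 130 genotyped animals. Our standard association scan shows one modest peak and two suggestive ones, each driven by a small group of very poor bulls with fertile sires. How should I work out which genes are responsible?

Poor sons of fertile sires may be homozygotes. For a fully recessive allele at 15% frequency, additive coding loses about three quarters of the signal, and your gene tests inherit that loss.

Refit your mixed model, including genomic relationships, with reference homozygotes, heterozygotes and alternate homozygotes coded 1/0/0 and then 0/0/1. Require minor allele and tested homozygote frequencies above 0.5%. Retain whichever coding gives each variant the lower P, negating effects from 1/0/0.

The crucial step is to give those recessive statistics, without a significance filter, to both S-PrediXcan and colocalization wherever they beat the additive peaks. Leave the dosage weights unchanged, since they track the same haplotypes. Loci that fit additively keep their additive statistics.

Test genes and intron clusters with separate Bonferroni corrections. Run coloc.abf within ±5 Mb of peaks reaching P < 5×10⁻⁸, and require PP.H4 above 0.8. Check that conditioning on the best colocalized variant erases the peak, and plot fertility and the RNA phenotype by genotype.

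Gene P values will be approximate, and supporting evidence is limited, so look for background inflation.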